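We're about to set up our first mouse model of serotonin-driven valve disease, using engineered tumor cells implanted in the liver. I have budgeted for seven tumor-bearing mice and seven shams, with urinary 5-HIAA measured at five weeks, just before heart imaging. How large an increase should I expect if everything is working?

Add serotonin to your urine assay, because you may see almost no increase in 5-HIAA. In mice of this kind, it can look normal while the right heart valves grow, so success can pass for failure.

Collect urine for 24 hours, measure both compounds and creatinine, and compare log(serotonin/creatinine) against shams sampled alongside. This may expose a difference that 5-HIAA misses. Outcomes vary among laboratories, so use this first cohort to check both markers. Keep 5-HIAA if its rise is clear and repeatable. If only serotonin responds, report both and rely on serotonin.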